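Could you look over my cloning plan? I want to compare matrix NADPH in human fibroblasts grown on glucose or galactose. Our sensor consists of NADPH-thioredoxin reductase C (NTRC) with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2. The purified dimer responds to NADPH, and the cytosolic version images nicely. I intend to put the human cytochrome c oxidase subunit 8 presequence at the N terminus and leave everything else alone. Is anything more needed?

Go ahead as planned. This fusion can fail to reach mitochondria when its linker is 45 residues long, and the remedy is to shorten it to 30. Yours is already 30, which suits that ordinary presequence, so you need no redesign or length series.

1. Add the presequence and image the fibroblasts against a mitochondrial marker, as you would for any newly targeted construct. Use protease protection if you need proof of matrix localization.

2. Make a matching inactive control with the same presequence and linker, changing all four NTRC active-site cysteines to serines.

3. Perturb NADPH supply and check that the active sensor responds differently from the control. Dithiothreitol and peroxide won't settle this, because roGFP2 responds to them in both constructs.

4. Measure the 405/488 nm excitation ratio on each sugar, then calibrate by full reduction and oxidation within the mitochondria.

5. Match imaging times between groups and include untreated cells throughout. The matrix signal can drift toward oxidation in nutrient-poor buffer, which could otherwise pass for an effect of the sugar.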